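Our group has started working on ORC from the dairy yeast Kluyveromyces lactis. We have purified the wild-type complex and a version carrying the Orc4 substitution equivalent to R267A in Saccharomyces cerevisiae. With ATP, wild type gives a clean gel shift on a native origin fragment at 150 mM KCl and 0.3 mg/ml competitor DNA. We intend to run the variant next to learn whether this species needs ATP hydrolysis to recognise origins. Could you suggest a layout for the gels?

Build the gels around wild-type ORC with ATP versus wild-type ORC with ATPγS. Your variant alone cannot answer the question. In S. cerevisiae, Orc4-R267A appears normal in mild footprinting assays, yet in a gel-shift buffer like yours it lacks the roughly sevenfold boost that ATP gives wild-type binding. ATPγS supports that boost while suppressing hydrolysis, so the mutant has an additional defect. The evidence rests on one origin, with support from the analogous human mutation, and you will need to check your species directly.

1. Choose an ORC concentration that leaves plenty of probe free, since saturation hides differences.

2. Run wild type and your variant side by side with ATP, ATPγS and no nucleotide. Treat the nucleotide-free mixtures with apyrase before adding ORC.

3. Include an Orc1 Walker A mutant as a reference for defective ATP binding, and a probe with a disrupted ORC site to test specificity.

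4. Quantify the single-ORC band as shifted/(shifted + free). Normalise each value to wild type with ATP on that gel.

5. For each protein, divide binding with ATP by binding without nucleotide. A ratio near one means that stimulation has been lost.

6. Compare the two ways of blocking hydrolysis. If wild type binds well with ATPγS while the variant binds poorly, the variant's weakness cannot be assigned to lost hydrolysis. If both bind normally, the variant is reasonable to use for binding under those conditions.

7. Measure ATPγS turnover if incubations are long, because it is slowly hydrolysed.

Keep your conclusion to the amount bound, as equal shifts do not establish equal dissociation rates. If you later move to helicase loading, titrate both salt and ORC, because permissive conditions can hide weak binding. ATPγS will no longer isolate ORC's role there, since it also inhibits hydrolysis by Cdc6 and Mcm2–7.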